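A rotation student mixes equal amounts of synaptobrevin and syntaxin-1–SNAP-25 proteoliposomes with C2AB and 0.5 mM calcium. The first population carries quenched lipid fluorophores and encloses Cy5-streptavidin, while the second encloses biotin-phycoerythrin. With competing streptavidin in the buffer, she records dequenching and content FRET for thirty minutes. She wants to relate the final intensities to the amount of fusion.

Dequenching reports dye dilution, and content FRET reports probe binding. If equal-sized liposomes simply fuse pairwise, the products are identical whichever partner supplied each probe, so exchanging labels should preserve both signals. One-way dye transfer or repeated fusion by a subset could break that equality, even without leakage. One orientation cannot test it, and with C2AB it can fail badly.

She should therefore prepare matched liposomes with all probes exchanged, run both pairs together and report each. A difference exceeding preparation variability disqualifies both amplitudes, and their average, as fusion extents. Agreement justifies moving on to calibration.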